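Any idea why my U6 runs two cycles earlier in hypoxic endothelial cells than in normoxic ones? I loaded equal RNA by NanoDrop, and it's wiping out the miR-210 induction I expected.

My best bet is that U6 is reporting a difference between the RNA preps, or isn't stable under your hypoxia conditions. Two cycles cuts the apparent induction fourfold, so look at the raw miR-210 Cq values first. They should usually be clearly earlier after 24 hours at 1% oxygen.

The quickest test is to run two or three other references, such as miR-16, miR-103a and RNU48, on the same RNA. If they all shift with U6, suspect unequal usable input. NanoDrop also counts DNA, degraded RNA and phenol, so requantify by Qubit and check integrity. Repeat the RT with fivefold less RNA, too. If the gap shrinks, the normoxic preps contain an inhibitor and need a cleanup that retains small RNAs. In this case miR-210 should have shifted too, so normalization may be doing its job.

If only U6 moves, replace it with the geometric mean of the stable references, since U6 is a nuclear RNA that often tracks miRNAs poorly. A no-RT control will reveal any genomic DNA contribution, which DNase will fix. If no reference holds steady, extract equal cell numbers with a cel-miR-39 spike-in.

Should miR-210 still look flat, check VEGFA or GLUT1 mRNA to confirm the cells responded, and match confluence next time, because crowded normoxic controls can already have raised miR-210.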